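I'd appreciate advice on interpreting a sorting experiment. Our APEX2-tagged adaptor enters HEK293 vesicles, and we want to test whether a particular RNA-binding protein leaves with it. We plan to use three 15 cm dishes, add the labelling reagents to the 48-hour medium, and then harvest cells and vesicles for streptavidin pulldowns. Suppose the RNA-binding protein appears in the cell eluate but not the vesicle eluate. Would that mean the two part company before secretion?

You would be arguing from a missing mark in one fraction, with proof that marking works only in another. That is unsafe when the first fraction is far more dilute during the reaction. Scarce, suspended material may go unmarked altogether, probably because of that dilution, though the mechanism isn't settled.

Here the cell eluate would reassure you while the vesicle eluate lacked nearly every neighbour of the adaptor. Two proteins that travel together would seem to have separated.

Reagents added to conditioned medium label the cells but can leave APEX2-containing vesicles without detectable biotinylation, so the vesicles need their own reaction. Collect untreated medium, clear it at 300 × g and then 2,000 × g, reduce its volume about tenfold by ultrafiltration, and pellet with polymer. Incubate the intact pellet in 500 µM biotin-phenol for 30 minutes, add 1 mM H2O2 for one minute, and wash with quenchers before lysis. Only start interpreting your protein's absence once that pellet shows a broad streptavidin smear above a matched pellet without peroxide.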